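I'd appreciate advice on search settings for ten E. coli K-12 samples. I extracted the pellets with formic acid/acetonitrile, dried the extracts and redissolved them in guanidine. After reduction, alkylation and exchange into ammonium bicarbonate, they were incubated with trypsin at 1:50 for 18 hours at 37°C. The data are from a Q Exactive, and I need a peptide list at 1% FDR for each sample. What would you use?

Set the search to full trypsin specificity with two missed cleavages. That limit should follow from how thoroughly the protein was cut, and 18 hours at 37°C in ammonium bicarbonate normally gives a nearly complete digest.

A much higher limit is needed when extracts like these get only minutes of hot digestion in guanidine. Long peptides with many uncut sites can then dominate, and an ordinary search never considers them. You removed the guanidine and gave the enzyme all night, so allowing five would mainly enlarge the search space and slow the job.

Use the K-12 reference proteome with common contaminants and reversed decoys. Enter the fixed cysteine modification that matches your alkylating reagent, and make methionine oxidation variable. Tolerances of 10 ppm for precursors and 0.02 Da for fragments are reasonable starting values, and your usual peptide length and charge ranges can stay.

Run all ten files with identical settings, filter to 1% FDR at the peptide level, and look over the mass errors and replicate agreement before exporting the lists.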